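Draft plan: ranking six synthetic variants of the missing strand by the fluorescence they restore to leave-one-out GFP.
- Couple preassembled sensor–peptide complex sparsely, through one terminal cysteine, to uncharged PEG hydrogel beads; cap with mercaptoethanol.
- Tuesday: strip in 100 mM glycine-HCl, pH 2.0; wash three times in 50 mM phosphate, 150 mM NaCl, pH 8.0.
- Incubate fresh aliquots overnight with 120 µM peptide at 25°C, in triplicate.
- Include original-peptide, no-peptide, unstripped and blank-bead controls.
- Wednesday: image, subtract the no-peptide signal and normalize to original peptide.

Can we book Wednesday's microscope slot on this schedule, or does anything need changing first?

Your sensor reaches the bead already folded around the original peptide, so it has had the chance to make its chromophore before Tuesday. That matters for the timing, because the overnight step then only has to allow binding and refolding, without waiting on fresh chromophore maturation.

At pH 2 the barrel opens, fluorescence disappears and the peptide leaves, while the covalently formed chromophore survives. In free solution this is when the protein would be most likely to aggregate. Here each molecule is held by one end, sparsely, on a neutral and poorly adhesive gel, so it has few neighbours to meet and little surface to stick to. The usual cysteine linkages tolerate a short acid treatment, and capping has removed the reactive groups that might otherwise capture incoming peptide.

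The first wash brings the pH back up, and any original peptide lingering in the pores could rebind. But sparse loading releases very little, and three washes dilute it further. Whatever rebinds or never left will appear in the no-peptide beads, which go through the same treatment and are subtracted. Comparing original-peptide beads with unstripped ones will also show how much sensor failed to recover during its time without a strand.

Each variant then meets a fresh aliquot, so none inherits another's peptide or the damage from repeated stripping. At 120 µM it should be in large excess, and overnight at 25°C is a generous allowance for reassembly. Several variants may saturate the sensor, which would be a problem for ranking affinity. You are ranking restored fluorescence, though, and a tie under these conditions is a legitimate result. By the time the beads reach the microscope they are at pH 8, which suits GFP emission, with blank beads to show the support's background and triplicates to show which differences are resolvable.

I don't see a step where the sensor is likely to be lost or the ranking distorted without your controls revealing it. Book Wednesday's slot and run the plan as written.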